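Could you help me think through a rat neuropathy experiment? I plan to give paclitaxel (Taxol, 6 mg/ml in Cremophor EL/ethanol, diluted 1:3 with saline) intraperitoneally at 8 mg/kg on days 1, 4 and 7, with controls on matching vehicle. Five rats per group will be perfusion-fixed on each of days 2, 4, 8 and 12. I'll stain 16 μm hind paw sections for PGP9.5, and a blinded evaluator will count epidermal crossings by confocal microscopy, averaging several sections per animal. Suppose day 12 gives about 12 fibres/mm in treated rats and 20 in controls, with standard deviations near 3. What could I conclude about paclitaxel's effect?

PGP9.5 labels axons, so counting crossings into the epidermis per millimetre measures the density of sensory endings, with each rat contributing one value. Cremophor can itself affect nerves, but your controls receive the same vehicle, so it cannot account for the gap between groups.

You could conclude that this paclitaxel regimen reduces hind paw intraepidermal nerve fibre density by about 40% at day 12, consistent with a distal small-fibre neuropathy. Five rats per group is enough for an effect this large: the difference of 8 fibres/mm has a 95% confidence interval of roughly 4 to 12, with p around 0.003. Your earlier time points will show when the deficit emerges.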